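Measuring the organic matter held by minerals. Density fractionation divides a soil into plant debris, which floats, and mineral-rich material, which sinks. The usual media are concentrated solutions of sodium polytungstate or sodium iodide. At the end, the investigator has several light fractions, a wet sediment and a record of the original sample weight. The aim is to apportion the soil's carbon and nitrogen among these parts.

Although rinsing the sediment seems good practice, it makes the mineral-associated pool too small. Sodium-saturated soil sheds organic matter as the surrounding salt is diluted, and about a tenth of the soil's carbon may leave in three washes.

The sediment is therefore drained by aspiration, dried unwashed near 50 °C, weighed and ground. Its pool equals the measured concentration multiplied by its mass, salt included, divided by the original dry soil mass. Retained salt does not bias this result provided it supplies no carbon or nitrogen, which is verified by analysing the reagent beforehand.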